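When does a blank stain mean that nothing is there? In cultured mouse inner ear, heavy cisplatin exposure almost abolishes staining for the hair cell marker MYO7A, probably by halting protein production. The cells remain, and stain again after washout.

Impaired T cells in tumors can also escape a probe for their antigen receptors while still registering in a cytokine test, probably because those receptors are sparse or bind weakly. Both stains confuse compromised cells with absent ones.

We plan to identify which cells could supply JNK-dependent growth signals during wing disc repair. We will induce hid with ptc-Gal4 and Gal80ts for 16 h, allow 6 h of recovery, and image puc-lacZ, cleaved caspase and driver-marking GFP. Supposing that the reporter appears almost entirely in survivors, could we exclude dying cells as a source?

That inference rests on a negative result in the sickest cells, where markers are least dependable. Like MYO7A or probe binding, puc-lacZ can fail in the population of interest: it declines late in apoptosis, probably because of death itself. We would be dismissing cells that do activate JNK. Unlike the hair cells, they cannot be expected to regain their stain, so catch them earlier.

1. Shift larvae from 18 °C to 30 °C for only 6 h.
2. Return them to 18 °C for 6 h before dissecting, so that both dying and surviving cells show reporter.
3. Compare with shifted discs lacking hid and with discs fixed without recovery, which show little induction.
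4. If death is extensive and only survivors stain, shorten the pulse before calling dying cells JNK-negative.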